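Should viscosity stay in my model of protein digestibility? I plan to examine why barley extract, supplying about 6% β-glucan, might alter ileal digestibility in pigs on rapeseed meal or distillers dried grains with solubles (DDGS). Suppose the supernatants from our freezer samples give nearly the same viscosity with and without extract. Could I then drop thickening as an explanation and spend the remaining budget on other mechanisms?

First remeasure both extract and control supernatants after 10 minutes at 80°C, because your choice of mechanism depends on a number that changes enormously with preparation. Near equality is what thawed, unheated samples from these diets give. Heating roughly doubles the controls, but leaves the extract samples at several to nearly a hundred times that new control level.

Use supernatant from a 10-minute spin at 12,000 × g. Read it at 20°C and 129 s⁻¹, heat it, cool it and read again. Compare heated extract with heated control separately for each basal diet, expecting a difference about ten times greater on DDGS. Report both measurements.

Don't just put whichever fits best into your model. It remains unresolved which is nearer to viscosity in the animal, and a good fit won't settle that. Split a few new samples from each diet and take both readings fresh and after your usual storage. Keep thickening among your candidate explanations, and enter a stored value as gut viscosity only if it matches the fresh, unheated result.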